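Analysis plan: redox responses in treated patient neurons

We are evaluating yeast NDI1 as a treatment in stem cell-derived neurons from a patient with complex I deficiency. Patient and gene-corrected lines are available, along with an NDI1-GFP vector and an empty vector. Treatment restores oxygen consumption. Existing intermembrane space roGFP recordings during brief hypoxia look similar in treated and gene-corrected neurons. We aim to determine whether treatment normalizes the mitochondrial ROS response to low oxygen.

NDI1 faces the matrix, whereas the existing probe sits across the inner membrane. Hypoxia causes reduced ubiquinone to build up, which may stall NDI1 and release electrons on the matrix side. Peroxide diffusing outward could give a normal-looking trace from an abnormal source. Our primary outcome will therefore be the direction of the matrix response.

1. We will express matrix-targeted roGFP and rebuild the NDI1 vector without GFP, which would otherwise contribute to the measured fluorescence.

2. Both lines will receive either NDI1 or empty vector. Gene-corrected neurons with empty vector will be the reference. Those with NDI1 will test whether the enzyme changes ROS despite functional complex I.

3. Each neuron will be imaged continuously across normoxia, hypoxia and reoxygenation. Once recovery is confirmed, 0.1 mM hydrogen peroxide will test probe responsiveness.

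4. We will subtract background at each excitation wavelength and calculate R = F400/F484. The outcome is ΔR = R(hypoxia) − R(baseline), with the hypoxic window ending before oxygen is restored. Positive values denote oxidation.

5. Pilot recordings will supply the effect size and variability needed to set sample numbers. Comparisons will be two-sided. NDI1 changes a matrix fall to a rise in mouse glomus cells, but the evidence is sparse and those cells are unusually sensitive to oxygen.

6. Parallel cultures will undergo NADH autofluorescence imaging with 1 µM rotenone. Where complex I carries the flow, rotenone should raise NADH and block a further hypoxic increase. Where NDI1 carries it, rotenone should do little and the increase should persist. We will also compare rates of rise, which NDI1 may alter.

Reversible matrix oxidation limited to NDI1-treated groups will be reported as metabolic rescue with altered ROS compartmentalization, however normal the intermembrane space appears. Production at NDI1 and outward diffusion will remain inferences. We will not conclude that ROS mediates the benefit or extend the findings to chronic hypoxia.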